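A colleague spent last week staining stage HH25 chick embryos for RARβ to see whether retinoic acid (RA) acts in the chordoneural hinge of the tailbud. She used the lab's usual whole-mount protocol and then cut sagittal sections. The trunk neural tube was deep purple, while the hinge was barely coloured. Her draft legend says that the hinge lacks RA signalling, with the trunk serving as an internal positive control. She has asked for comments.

RARβ stains weakly in the late chick tailbud even while RA signalling is active. Her control therefore validates only the probe, and the legend is unsupported. She should stain siblings for Crabp2, whose response elements are DR1/DR2 rather than DR5, expecting signal in the neural hinge but little in distal notochord. Because this pattern rests on small samples, she should also incubate HH19-22 tailbud explants for 24 hours with RAR and RXR antagonists (5 µM) or vehicle, developing both together. Reduced hinge staining would tie the signal to RA.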